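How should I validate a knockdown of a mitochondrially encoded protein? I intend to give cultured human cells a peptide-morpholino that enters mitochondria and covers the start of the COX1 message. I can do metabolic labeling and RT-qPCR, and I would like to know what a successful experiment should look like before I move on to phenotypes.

Judge success by protein synthesis, and measure the mRNA as a separate outcome. Morpholinos are usually assumed to leave their targets intact, but in one human cell line, a 5′ COX1 blocker also lowers the message quickly and strongly. You could mistake that for toxicity, so check for it in your cells.

Compare the blocker, an internal-site conjugate against nucleotides 181–199 and peptide alone, keeping Endo-Porter equal. At 24 hours, label with [35S]methionine under emetine. Run RT-qPCR on DNase-treated RNA, with primers outside the binding sites and both nuclear and untargeted mitochondrial references.

If you add a ribosome inhibitor, test its effect on your cells first, since labs get differing results. A drug that leaves the mRNA level does not, by itself, expose a morpholino artifact.

If COX1 synthesis continues, retitrate or redesign. If untargeted RNAs fall too, examine toxicity and mitochondrial DNA. If COX1 synthesis falls selectively, go on to your phenotypes, and report any accompanying COX1 mRNA loss without assigning it a cause.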